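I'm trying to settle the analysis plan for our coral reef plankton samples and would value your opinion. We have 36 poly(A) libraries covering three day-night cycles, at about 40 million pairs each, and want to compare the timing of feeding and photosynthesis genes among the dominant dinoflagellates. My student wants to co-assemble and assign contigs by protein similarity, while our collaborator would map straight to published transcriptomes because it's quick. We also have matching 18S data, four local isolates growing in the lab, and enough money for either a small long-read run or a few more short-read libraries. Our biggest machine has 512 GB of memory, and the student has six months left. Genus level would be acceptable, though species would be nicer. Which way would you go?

I'd go with your student's co-assembly and spend the money on short-read transcriptomes of the four isolates, provided 18S shows they match your dominant taxa. Published references alone will lose reads from local species, and long reads would add little to a timing comparison. If the isolates are rare in the field, replicate your time points instead.

Remove rRNA, normalise coverage to about 50-fold, and assemble with rnaSPAdes, falling back on MEGAHIT or one assembly per cycle if 512 GB isn't enough. Classify proteins with MMseqs2 against EukProt or MarFERReT plus your isolates, harvested by day and night. Quantify the original reads with Salmon and sum by genus and gene family. Claim species only where reads match an isolate almost exactly, and treat 18S abundance as rough because copy number varies enormously.

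Normalise within each genus, then fit 24-hour harmonic regressions and compare peak times with confidence intervals. Genes missing from a reference can look unexpressed, which may or may not shift timing, so repeat the assignment with a second database such as PhyloDB, using identical settings. Treat a rhythm seen with only one as unresolved, and remember that shared source transcriptomes make agreement less informative. Allow two months for assembly and annotation, two for analysis and two for writing, and send off the isolate RNA now.

Run your collaborator's mapping in the first week as a preview and fallback. Dinoflagellates regulate much of their daily cycle after transcription, so you'll want to know early whether rhythms are detectable, and flat transcripts won't mean constant feeding.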